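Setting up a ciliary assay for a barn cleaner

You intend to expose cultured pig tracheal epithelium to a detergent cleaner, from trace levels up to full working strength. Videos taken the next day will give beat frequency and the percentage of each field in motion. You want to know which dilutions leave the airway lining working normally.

Ciliary software derives both numbers from flickering brightness, without testing whether the tissue is alive. In human bronchial MucilAir treated with surfactants, either number can remain high after most cells have died. That has not been established for pig cultures, but working-strength cleaner might kill, so include health assays here too.

1. On each insert, sample medium for lactate dehydrogenase, film, wash, read resistance, run resazurin and fix for histology.
2. Express viability as a percentage of vehicle, and judge damage from the assays together. Low resistance alone does not show death.
3. Plot frequency and moving area against viability before fitting curves.
4. Replay videos from inserts that survive poorly yet pass your area threshold.
5. Exclude readings that come from drift, debris or floating cells. If attached cilia are beating, record them as survivors in damaged tissue and film extra fields where possible.

Classify a dilution with poor survival as damaging, however lively its videos look. Classify good survival with reduced motion as ciliary impairment. Pass only the dilutions that preserve both survival and motion.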